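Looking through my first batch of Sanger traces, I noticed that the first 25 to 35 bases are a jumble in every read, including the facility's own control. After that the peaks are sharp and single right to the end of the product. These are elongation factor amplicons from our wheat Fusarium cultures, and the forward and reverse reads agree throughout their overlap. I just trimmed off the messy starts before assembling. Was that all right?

Yes, trimming was exactly right. The first 25 to 35 bases are normally unreadable in Sanger traces because the shortest fragments resolve poorly in the capillary, which is why the facility's control looks the same. Sharp single peaks and agreeing reads mean your data are good.

Each read covers the other's messy start, so you lose little or nothing. Just remove any primer sequence from both ends of the consensus before searching FUSARIUM-ID or submitting to GenBank, and keep the original traces.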